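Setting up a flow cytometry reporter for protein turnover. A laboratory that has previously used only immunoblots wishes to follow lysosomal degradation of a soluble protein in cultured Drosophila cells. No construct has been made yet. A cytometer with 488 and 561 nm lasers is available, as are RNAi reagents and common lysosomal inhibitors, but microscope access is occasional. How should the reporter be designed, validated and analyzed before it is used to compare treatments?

I would fuse the protein to a tandem mCherry-EGFP tag. Lysosomal acidity quenches GFP while mCherry persists, so delivery raises the red to green ratio largely independently of expression level. Your lasers suit this pair well.

Put the tag on a flexible linker at the end away from known targeting signals, or try both ends. Make a stable S2 pool using the actin 5C promoter, or the metallothionein promoter with roughly 50 to 500 µM copper sulfate if expression needs limiting. Build a tag-only control too, because bulk autophagy captures any cytosolic protein, and single-color controls for compensation.

Validate with starvation for 4 to 8 hours or Torin 1 at around 250 nM, extending overnight if necessary. The ratio should rise if the protein is an autophagy substrate, and 100 nM bafilomycin A1 should prevent it. Because bafilomycin also unquenches GFP directly, add genetic evidence from four days of RNAi against Atg1, Atg5 or Rab7, using two independent dsRNAs and a lacZ control. Avoid the customary GFP control dsRNA, which would silence your reporter. Dependence on Rab7 but not Atg5 would make ESCRT-mediated microautophagy worth testing.

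Use your blots to confirm a full-length fusion and the appearance of free mCherry on induction. One microscope session should then suffice to check that red-only puncta coincide with a far-red LysoTracker. Use live cells throughout, since fixation removes the pH gradient.

Collect at least 10,000 live, single, reporter-positive cells, using a compatible viability dye and a fixed, moderate expression window. Calculate the ratio per cell, then normalize each sample's median to the same day's vehicle control. Use three or more independent experiments as your replicates, and inspect both channels separately, since altered synthesis or fluorescent compounds can also shift the ratio.

The ratio reports cumulative lysosomal delivery. If you need a half-life, add a copper washout time course and follow the full-length band by immunoblot.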